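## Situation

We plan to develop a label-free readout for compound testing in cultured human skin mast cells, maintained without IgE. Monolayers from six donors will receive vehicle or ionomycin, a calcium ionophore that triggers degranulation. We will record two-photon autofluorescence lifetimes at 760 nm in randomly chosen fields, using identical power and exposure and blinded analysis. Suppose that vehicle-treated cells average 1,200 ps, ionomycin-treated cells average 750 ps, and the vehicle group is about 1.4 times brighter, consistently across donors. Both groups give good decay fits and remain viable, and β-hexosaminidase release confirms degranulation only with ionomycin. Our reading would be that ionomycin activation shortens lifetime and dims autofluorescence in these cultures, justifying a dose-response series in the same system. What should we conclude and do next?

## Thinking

Your two measurements can first be checked against each other. A fall from 1,200 to 750 ps is a factor of 1.6, while brightness falls by a factor of 1.4. Emission per molecule scales with lifetime when only quenching changes, so these agree reasonably well. At 760 nm, NAD(P)H is a likely contributor, and a shift from its bound form, at roughly 2,000 ps or more, towards its free form, near 400 ps, could produce both effects. So could the release of long-lived fluorescent granule contents. Your reading does not depend on choosing between them.

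Could dimming itself create the shorter lifetime? Treated cells still give about 70% of the photons, which increases counting noise by only about a fifth. With good fits in both groups, that is a poor explanation for a 450 ps shift. A fixed fast background would gain weight as cells dim, but one contributing 10% of the signal would rise only to 14%, moving an intensity-weighted mean by tens of picoseconds.

Dying cells could also look different, but yours remain viable, and β-hexosaminidase confirms the intended response. Unequal illumination and selective imaging are answered by matched exposure, random fields and blinding, while consistency across six donors argues against one unusual culture. The absence of IgE would matter for an antigen challenge, but ionomycin raises calcium without that receptor pathway.

The remaining possibility is that calcium loading changes mitochondrial metabolism in parallel with secretion. That would matter if you claimed that lifetime specifically measures degranulation, or that it reports allergic activation in tissue. You claim only that ionomycin activation changes the signal in these cultures, and your next experiment stays within that scope.

I am therefore confident that your reading is supported. Conclude that ionomycin activation shortens lifetime and dims autofluorescence in these mast cells, and go ahead with the dose-response series using the same imaging and release assay.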